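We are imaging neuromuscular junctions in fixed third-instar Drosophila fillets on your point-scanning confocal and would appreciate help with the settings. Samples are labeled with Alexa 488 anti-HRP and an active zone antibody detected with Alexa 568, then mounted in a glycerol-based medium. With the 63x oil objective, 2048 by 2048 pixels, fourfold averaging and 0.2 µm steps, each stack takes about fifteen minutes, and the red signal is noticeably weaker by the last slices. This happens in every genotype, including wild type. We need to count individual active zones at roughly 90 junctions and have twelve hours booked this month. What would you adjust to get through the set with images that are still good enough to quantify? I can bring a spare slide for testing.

I'd reduce the frame size and averaging first, aiming for two minutes per stack, since you have only eight per junction including finding it. The fading is most likely bleaching, so this should help with both problems.

1. Use about 1024 by 1024, zoomed to 70 to 90 nm pixels, and crop around the junction.
2. Use twofold line averaging at most, with about 1 µs dwell. Scan bidirectionally after checking the phase alignment.
3. Take 0.3 µm steps through the terminal only, with the pinhole at 1 Airy unit.
4. Collect both channels simultaneously if the red channel stays dark with only the 488 laser on. Otherwise, use line-sequential scanning.
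5. Find junctions using green, and keep the 561 laser low, with no saturated puncta.

Do bring the spare slide, and scan a fresh junction in reverse order. If the last slices are still dimmest, it's bleaching, so lower the power. If the deepest are dimmest either way, suspect oil and glycerol mismatch. Choose superficial junctions, mount muscle side toward a #1.5 coverslip, or use a glycerol objective if available.

Compare counts at three junctions, using the fast settings first and then the originals. If they agree, fix the settings for all genotypes. If puncta merge, return to 0.2 µm steps, and if they are noisy, try deconvolution before adding averaging.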